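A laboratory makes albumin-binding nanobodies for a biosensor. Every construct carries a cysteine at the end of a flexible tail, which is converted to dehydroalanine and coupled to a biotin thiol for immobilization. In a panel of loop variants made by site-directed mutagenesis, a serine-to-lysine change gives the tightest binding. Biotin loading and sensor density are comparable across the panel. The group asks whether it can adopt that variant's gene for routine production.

Adopt the lysine gene and scale up normally. This follows from tracing where the measured difference came from.

Each sensor signal reflects a binding loop, an attachment and an amount of immobilized protein. The attachment chemistry is shared and the amounts are comparable, so the difference between variants points to the loop.

Next, consider how that loop was made. Had its new side chain come from thiol addition to dehydroalanine, the position would hold a D/L mixture, possibly in an altered conformation. Encoding lysine would then create a different molecule, and the gain could not be assumed to carry over.

Here, however, the lysine was introduced by mutagenesis. The ribosome made it as L in the screen and will make the identical residue in production. The only epimeric position lies in the flexible tail common to winner and parent. No chemical mimic is being exchanged for a natural residue.

It remains only to verify the plasmid, express and purify the protein, biotinylate it as before, and confirm affinity during ordinary batch testing.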